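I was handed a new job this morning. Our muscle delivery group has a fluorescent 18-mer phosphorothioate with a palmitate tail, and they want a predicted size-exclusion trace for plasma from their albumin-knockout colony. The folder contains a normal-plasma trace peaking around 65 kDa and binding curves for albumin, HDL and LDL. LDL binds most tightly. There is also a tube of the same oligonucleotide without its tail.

The usual approach would be to label that peak albumin and move it to the lipoproteins, but this considers only the tail. The backbone binds proteins too, and ignoring that could make me overestimate the carrier's size severalfold. Histidine-rich glycoprotein (HRG) binds such oligonucleotides at low-nanomolar concentrations with or without palmitate, and it is close to albumin in size. I cannot even assign the normal peak yet.

First I need a fuller panel. I will add HRG and transferrin and measure Kd for both versions of the oligonucleotide by fluorescence polarization, using 2 nM probe.

Next I will calculate w = C/Kd, with C as the molar concentration of binding sites. At trace levels, each share is about w/(1 + Σw). With placeholder values, LDL at 0.1 µM and a Kd of 4 nM scores just 25. HRG at 1 µM with the same Kd scores 250. HDL might score 30, and albumin around 2,000.

Then I will delete albumin, put in measured knockout concentrations and add up the shares in each elution window. Most other proteins should roughly double. Even before that adjustment, my placeholders give HRG about four fifths of the probe. My provisional trace therefore still peaks at 60–80 kDa, with little lipoprotein signal.

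I must check this in whole plasma, where tight binding to isolated LDL may count for little. I will run free probe and the tailless control, and titrate both plasmas to compare overall affinity.

Finally, I will deplete HRG and add it back. Losing and then recovering the peak would support the assignment.

I should tell the group that the evidence is slim and HRG is unconfirmed. My arithmetic assumes equilibrium, the column may lose short-lived complexes, and a scarce carrier could saturate at therapeutic concentrations.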